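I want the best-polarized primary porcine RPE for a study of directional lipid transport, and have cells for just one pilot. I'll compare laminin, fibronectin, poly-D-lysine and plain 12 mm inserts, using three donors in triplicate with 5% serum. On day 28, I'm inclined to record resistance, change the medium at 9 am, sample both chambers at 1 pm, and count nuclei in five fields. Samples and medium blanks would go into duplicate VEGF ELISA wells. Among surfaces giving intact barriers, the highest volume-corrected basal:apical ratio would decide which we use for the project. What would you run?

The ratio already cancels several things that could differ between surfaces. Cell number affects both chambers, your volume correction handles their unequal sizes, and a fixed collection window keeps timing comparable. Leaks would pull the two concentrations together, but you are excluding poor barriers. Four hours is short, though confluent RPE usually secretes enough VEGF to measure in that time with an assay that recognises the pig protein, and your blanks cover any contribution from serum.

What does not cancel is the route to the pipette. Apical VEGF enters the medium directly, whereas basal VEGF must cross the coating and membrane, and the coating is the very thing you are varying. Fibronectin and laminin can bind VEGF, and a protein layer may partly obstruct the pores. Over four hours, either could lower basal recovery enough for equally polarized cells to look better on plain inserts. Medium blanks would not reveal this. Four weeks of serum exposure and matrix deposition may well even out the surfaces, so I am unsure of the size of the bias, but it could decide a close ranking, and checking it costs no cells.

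A cell-free check would lack the cells' own matrix, however, so a clean result would not clear the ratio. The more useful question is whether polarity can be measured without anything having to cross the coating. It can, because polarized RPE sorts its membrane proteins to particular faces, and that sorting is also what directional lipid transport depends on. The same inserts can supply this readout, so it needs no extra cells.

I would keep your surfaces, donors and day-28 resistance readings, then fix the monolayers and stain frozen cross-sections for the basolateral marker bestrophin-1. Sections help because pigment can obscure the basal face from above. With the images coded, calculate mean basolateral intensity divided by mean apical intensity, and average the triplicates within each donor. Take the intact surface that leads consistently on this index. If none does, call it a tie and choose on resistance and epithelial morphology. Any VEGF collected beforehand can support the choice but should not overrule localization.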